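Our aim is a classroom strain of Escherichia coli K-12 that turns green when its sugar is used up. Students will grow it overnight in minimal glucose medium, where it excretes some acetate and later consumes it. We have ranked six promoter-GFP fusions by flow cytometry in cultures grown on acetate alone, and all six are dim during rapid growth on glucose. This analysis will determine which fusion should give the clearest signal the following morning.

The ranking comes from cells grown on acetate, whereas the classroom cells will reach acetate consumption by exhausting glucose. They may have little capacity left to make GFP. In yeast, the analogous mismatch can reduce expression more than tenfold. Its size here is unknown, so we will rank all six again in the classroom process.

Fusions will share a locus and terminator, and will grow in buffered classroom medium beside a constitutive benchmark and a GFP-free control. We will sample during early growth, hourly around depletion because these bacteria grow quickly, and through to viewing time. Glucose and acetate assays will locate the transition.

We will immediately measure 5,000 to 10,000 cells per sample. After checking that bacterial scatter is resolved from noise, we will use channel means to compute N = FL / sqrt(FSC × SSC) and 100 × (N / Nref − 1), where Nref is the time-matched control value.

The two fusions that best combine early darkness with absolute morning brightness will be tested under the classroom lamp, whatever their original ranks.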